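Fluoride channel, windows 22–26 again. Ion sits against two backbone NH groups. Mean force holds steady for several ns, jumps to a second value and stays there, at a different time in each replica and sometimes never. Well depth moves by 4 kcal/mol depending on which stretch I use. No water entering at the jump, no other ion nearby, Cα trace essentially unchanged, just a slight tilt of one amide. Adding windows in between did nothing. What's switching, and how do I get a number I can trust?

My best bet is a side-chain rotamer flip, which a Cα trace would miss. Look first at the two residues supplying the NH groups. Even a side chain pointing away from the ion can couple to its own amide and change binding, which would fit your tilt. A Ser or Thr hydroxyl turning to donate a hydrogen bond to fluoride could also be worth 4 kcal/mol. Next comes a peptide-plane switch, although a slight tilt would more likely reflect a larger rotation next door. Finally, the ion may be hopping sideways between two positions at the same depth.

Align the replicas on their jump times and compare before and after. Check χ1 of those two residues, other side-chain and hydroxyl torsions within about 8 Å, then ψ(i) and φ(i+1) for nearby peptides, then the ion's off-axis position. The culprit should step at every jump and stay put in replicas that never jump.

Extra windows can't help because the slow motion is orthogonal to your coordinate. If it's a rotamer, compute a separate profile for each, restrained in every window just enough to prevent flips. Then compute the torsional profile with the site empty and occupied, since the ion can change which rotamer is favored.

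For one equilibrium number, run local 2D umbrella sampling over windows 20–28, seeded from both states, extending outward if the preferred state differs there. For a torsion, start with 10–15° spacing and about 100 kcal/mol/rad²; for sideways hopping, bias the lateral position instead. Combine with MBAR and integrate out the second coordinate. If no single variable emerges, use REST2 on the surrounding residues.

Trust the result when both starting states converge within about 1 kcal/mol. Until then, report the two profiles separately, since pooling one-way jumps gives arbitrary weights. Also check the switched state against the experimental density, because it could be a force-field artifact.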